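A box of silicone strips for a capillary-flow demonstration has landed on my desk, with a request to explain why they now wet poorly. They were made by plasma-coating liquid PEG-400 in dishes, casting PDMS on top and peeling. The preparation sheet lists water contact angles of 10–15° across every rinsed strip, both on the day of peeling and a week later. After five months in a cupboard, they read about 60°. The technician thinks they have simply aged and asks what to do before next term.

My first thought with poorly wetting silicone made this way is the depth of the PEG. It should be about 20–30 μm. Once it exceeds roughly 50 μm, the skin does not close or does not withstand casting, probably because its troughs hang above the bottom of the dish. But that fault shows from the moment of peeling, as angles near 115°.

The sheet rules it out. Every rinsed strip wetted strongly all over and still did a week later, so the skin transferred. I have no reason to investigate how the dishes were filled. A drift to 50–70° over months is normal for these surfaces, and the technician's reading is the sensible one. I will handle this as a routine shelf-life question.

First, I will identify the treated face of each strip, rinse it with clean water and dry it in the same way as for the original readings, so that loose dirt does not confuse matters.

Second, I will measure several spots per strip, matching the original drop volume and the delay before reading. A piece of plain PDMS will serve as my reference.

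Third, I will record each strip's mean and spread beside its starting values and its age. If the angles remain around 60°, I will report partial hydrophobic recovery. Migration of siloxanes to the surface is the likely cause, though contact angles alone cannot prove it.

Fourth, I will try a strip in the demonstration itself, since moderate wetting may still be enough to draw the liquid along.

Finally, if the flow is too slow, I will ask for a fresh batch made by the unchanged procedure in the week before the class. I will check its angles after rinsing and write the peeling date on the box. A few spare strips, measured weekly, will tell us how far ahead we can prepare them in future.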